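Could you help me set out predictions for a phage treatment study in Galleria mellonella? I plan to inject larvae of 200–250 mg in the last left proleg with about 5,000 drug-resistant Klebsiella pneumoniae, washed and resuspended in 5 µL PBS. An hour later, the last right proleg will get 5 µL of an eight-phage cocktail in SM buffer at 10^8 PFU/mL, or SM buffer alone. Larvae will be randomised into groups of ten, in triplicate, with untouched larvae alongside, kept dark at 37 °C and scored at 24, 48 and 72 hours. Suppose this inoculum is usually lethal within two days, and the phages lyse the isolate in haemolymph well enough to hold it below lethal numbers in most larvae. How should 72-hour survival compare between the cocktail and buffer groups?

Proleg injection delivers material into the haemocoel, where bacteria and phages circulate in the same small volume of haemolymph. Larvae die when bacterial growth overwhelms their innate defences, so survival depends on keeping that burden down. Your 5 µL dose contains 5 × 10^5 PFU, about 100 phages per injected bacterium, and arrives before the bacteria have had time for more than a few doublings.

Could the procedure itself kill enough larvae to blur the comparison? Two 5 µL injections are well within what larvae of this size normally tolerate, and PBS and SM buffer are benign at these volumes. Both infected groups also receive the same punctures and buffers, so an occasional handling death would not favour either. Only the treated group receives any bacterial debris in the phage preparation, but substantial toxicity is unlikely at this modest dose, and it would shrink the apparent benefit. It would have to kill a large share of the larvae to hide the rescue you describe.

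Survival at 72 hours should therefore be clearly higher with the cocktail. Expect most buffer-treated larvae to melanise and die by 48 hours, leaving few or none of the 30 alive at 72 hours. Most cocktail-treated larvae should still be alive, with some deaths where bacteria escape control, and nearly all untouched larvae should survive. A difference that large should be readily detectable with 30 larvae per arm.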